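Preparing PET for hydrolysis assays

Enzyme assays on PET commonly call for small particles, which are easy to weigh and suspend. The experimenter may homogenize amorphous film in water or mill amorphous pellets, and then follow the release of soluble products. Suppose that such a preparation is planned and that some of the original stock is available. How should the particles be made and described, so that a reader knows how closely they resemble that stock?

A full description requires three quantities: crystallinity (Xc), the mobile amorphous fraction (MAF) and the rigid amorphous fraction (RAF). When amorphous film undergoes prolonged wet homogenization, MAF falls and RAF rises with no significant change in Xc. Two samples of equal crystallinity may therefore be in different physical states.

Differential scanning calorimetry distinguishes them, because the jump in heat capacity at the glass transition comes from MAF alone. Calibrate the instrument for heat capacity and scan dry samples of both the particles and the stock through melting. Always analyze the first heating, as the melt retains no record of grinding. Obtain the height of the jump (ΔCp) and the enthalpies of melting (ΔHm) and cold crystallization (ΔHcc), each per gram, and apply these relations:

Xc = (ΔHm − |ΔHcc|)/(140 J/g)

MAF = ΔCp/(0.405 J/(g·K))

RAF = 1 − Xc − MAF

A reduced jump at constant Xc shows that mobile polymer has become rigid. The values serve to describe the substrate, since no calorimetric limit is established as a predictor of hydrolysis.

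Amorphous pellets should be frozen in liquid nitrogen before milling. Milled without that step, they stay noncrystalline but gain RAF. With the cutinase Cut190*SS over three days at 63 °C, such powder degrades about as much as unground amorphous film and roughly half as much as pre-frozen powder from other mills. That gap may partly reflect particle surface area and is not established under other conditions. To learn whether it matters in another assay, mill one pellet lot in one mill with and without pre-freezing, digest equal masses side by side, and compare product release before it levels off.

For routine work, pre-freeze the pellets and report all three fractions for every ground substrate alongside those of its stock.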